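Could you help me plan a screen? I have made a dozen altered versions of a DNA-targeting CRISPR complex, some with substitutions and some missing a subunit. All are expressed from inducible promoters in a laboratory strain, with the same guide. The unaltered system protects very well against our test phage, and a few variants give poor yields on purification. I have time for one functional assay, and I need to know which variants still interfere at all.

Most people would spot phage dilutions first, since the intact system gives such a large effect. Yet a weakened complex can give no protection at all, probably because successive infections mask partial defence. Spend your one assay on plasmid transformation.

Build three plasmids on a backbone compatible with your resident ones: empty, protospacer with a functional PAM, and the same target with a known escape mutation. Induce the proteins and guide before preparing competent cells, so that the complex is there when DNA arrives. Electroporate about 10 ng of each plasmid separately and select for it. Run at least three independent batches, including parent and no-spacer strains.

Within each batch, compute I = log10(empty efficiency/target efficiency), then subtract the no-spacer I. If escape transforms like empty, any reproducible positive value means activity. Report none detected only when the confidence interval covers zero and excludes a modest effect, provisionally threefold. Repeat ambiguous cases.

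Keep the variants that purify badly, since they may still work in cells. The sensitivity advantage has little testing behind it, so confirm it with a known weakened control.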